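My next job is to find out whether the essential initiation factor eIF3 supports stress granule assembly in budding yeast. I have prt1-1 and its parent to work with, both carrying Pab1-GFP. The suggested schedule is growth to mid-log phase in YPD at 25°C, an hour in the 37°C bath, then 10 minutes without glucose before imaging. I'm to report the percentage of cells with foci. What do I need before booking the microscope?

Above all, I need a treatment that leaves the parent able to make granules. In cells grown this way, the hour in the bath inhibits granule formation by itself, so a nearly blank mutant field wouldn't implicate eIF3. Heat-induced chaperones might be responsible, but that is speculation and I don't need to settle it.

My first session will use only the parent. I'll hold portions at 37°C for 0, 10 and 60 minutes, then score each after 10 and 30 minutes of starvation, with fed cells alongside. I don't know that waiting longer brings granules back, which is why I want the later sample. My benchmark must be unheated cells starved for 10 minutes. By 30 their granules normally start to resolve, which would flatter any apparent recovery.

If the full hour leaves induction intact in my hands, the schedule can stand. If it merely delays induction, I can consider imaging later. If induction stays poor, I'll use 10 minutes in medium already warmed to 37°C.

That version needs three things to be true. The shifted parent must form granules, prt1-1 kept at 25°C must form them, and shifted prt1-1 must lose activity in another assay. Polysome profiles should serve, taken before starvation because glucose withdrawal collapses polysomes anyway. Ten minutes does expose a granule defect in esa1-L254P, but I can't assume that my allele responds as fast.

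My fallback is to put PRT1 under a tetracycline-repressible promoter and give 10 μM doxycycline for 2.5 hours at 25°C. Granules can form after that treatment. I'd need a Western blot showing that Prt1 falls, plus doxycycline-treated wild type that still responds.

I'll book the parent-only session now and leave the mutant until I've chosen the shift.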